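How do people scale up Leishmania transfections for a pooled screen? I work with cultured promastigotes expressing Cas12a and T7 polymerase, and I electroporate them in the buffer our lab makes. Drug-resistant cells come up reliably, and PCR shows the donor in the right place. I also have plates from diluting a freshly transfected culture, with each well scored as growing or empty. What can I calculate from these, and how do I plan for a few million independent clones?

A well stays empty when it receives no viable transfectant, so Poisson statistics give your efficiency: −ln(fraction empty) ÷ input cells per well. This holds only if you plated under selection before appreciable growth.

If your buffer is Tb-BSF, expect something like one in a couple of thousand for L. mexicana. That is fine for single constructs, but for millions of clones, switch to the Lonza Basic Parasite Nucleofector kit. It gives around twentyfold more on the same machine and program, on top of the benefit of cutting.

Use the kit's reagent and cuvette, with 120 µL in total. That is 100 µL of reagent holding 10⁸ cells, plus 20 µL of heat-sterilized DNA containing 10 µg of linearized donor and 10 µg of 18S crRNA template. Run X-001 once on a Nucleofector 2b, transfer to 20–50 mL of medium, and start donor selection after six hours, keeping the Cas12a drug on.

Cuvettes needed equal variants × coverage ÷ (10⁸ × efficiency). At 1%, two million clones take two. Species differ and the kit evidence is limited to one lab, so repeat your plating on a pilot and on the real pool.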